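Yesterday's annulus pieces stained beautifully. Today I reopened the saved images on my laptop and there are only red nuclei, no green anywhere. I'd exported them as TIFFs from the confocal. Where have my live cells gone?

Your live cells are probably still in the file, with the viewer showing only one channel. Open the TIFF in Fiji through Bio-Formats, with the colour mode set to Composite.

- If green appears, it was just the viewer. Ordinary photo apps handle multichannel TIFFs poorly.
- If the second channel looks black, select it and press Auto in Brightness/Contrast, since 12-bit data can look empty on a 16-bit scale.
- If there is only red, look for companion files ending in something like ch00 or C1. Failing that, green was left out of the export, so open the original CZI, LIF or ND2 directly in Fiji.

Copy that original off the confocal before it gets cleared. If green was never saved, stain fresh pieces, because yesterday's will no longer give reliable viability.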